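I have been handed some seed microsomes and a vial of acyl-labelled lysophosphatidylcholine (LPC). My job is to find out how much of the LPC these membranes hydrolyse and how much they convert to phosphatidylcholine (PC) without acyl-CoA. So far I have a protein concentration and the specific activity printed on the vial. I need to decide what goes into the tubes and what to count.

My instinct is to add plenty, but that could favour fatty acid over PC and distort the very split I want. I'll measure the resident LPC by TLC and gas chromatography, then add about that much. Safflower's roughly 14 nmol/mg is only a guide. Since the tipping point is uncertain, I'll also span half to five times my measured pool.

Labelled diacylglycerol probably started as PC, so I'll total them together. Resident LPC also dilutes my tracer, so before calculating nanomoles I'll scale the vial's specific activity by added/(added + resident).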